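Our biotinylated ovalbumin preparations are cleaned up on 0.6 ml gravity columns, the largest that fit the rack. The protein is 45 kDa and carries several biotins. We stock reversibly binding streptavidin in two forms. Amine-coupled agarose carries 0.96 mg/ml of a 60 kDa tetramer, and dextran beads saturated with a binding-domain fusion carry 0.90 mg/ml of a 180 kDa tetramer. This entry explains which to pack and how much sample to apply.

1. Divide ligand mg/ml by its whole assembled mass in kDa and multiply by 1,000, because milligrams flatter the heavier fusion. The agarose holds 16 nmol/ml and the dextran holds 5.

2. Assume two usable sites per tetramer, since bound protein probably obstructs neighbouring pockets. Use efficiencies of 0.5 for amine coupling and 0.75 for the oriented fusion.

3. Calculate density × sites × efficiency × 45 ÷ 1,000. This gives 0.72 mg/ml for agarose and 0.34 mg/ml for dextran. Halve the latter if running it half saturated.

4. Pack the agarose. Choosing the fusion for its orientation would sacrifice about half the capacity, because its better efficiency cannot offset having about a third as many ligands.

5. Apply about 0.35 mg per column, which is 80% of estimated capacity, to leave a margin.

6. Verify each batch, because the efficiencies are only rough guides. Overload one column for 30 minutes and subtract flow-through and wash protein from the input. Assay the eluate too, since bound protein may not all be recovered.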